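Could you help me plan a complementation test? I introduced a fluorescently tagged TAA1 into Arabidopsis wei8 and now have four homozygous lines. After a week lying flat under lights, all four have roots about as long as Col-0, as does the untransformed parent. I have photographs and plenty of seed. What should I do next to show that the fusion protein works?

First make the parent show a defect, because your present conditions would pass even an inactive fusion. Sow Col-0, wei8 and your lines together, stratify, and induce germination with light. Grow them on vertical plates for three days in darkness, then four in continuous light. Expect wei8 to develop strongly impaired gravitropism and degenerating meristems, defects usually associated with wei8 tar2. Photograph the roots and image propidium iodide-stained tips. A working fusion should restore downward growth and tip organization. Evidence for this enhancement is limited, so confirm that your controls separate before judging rescue.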